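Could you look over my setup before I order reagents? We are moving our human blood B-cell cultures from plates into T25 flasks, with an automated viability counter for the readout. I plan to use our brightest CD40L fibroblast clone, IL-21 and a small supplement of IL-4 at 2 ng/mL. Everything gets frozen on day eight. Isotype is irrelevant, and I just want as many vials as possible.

Adding IL-4 to the brightest feeders is customary, but it can leave you with the fewest vials. Alongside IL-21, even 1 ng/mL IL-4 can reduce survival and yield, and high CD40L deepens the loss.

Take IL-4 off your order. Use about 10 ng/mL IL-21 alone and keep your bright clone, which should then do well. If you later need IL-4 for IgE, change to plenty of dim feeders for better first-week growth.

The evidence covers few feeder lines, so split one donor between flasks with and without IL-4 and compare live B-cell totals, excluding fibroblasts.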